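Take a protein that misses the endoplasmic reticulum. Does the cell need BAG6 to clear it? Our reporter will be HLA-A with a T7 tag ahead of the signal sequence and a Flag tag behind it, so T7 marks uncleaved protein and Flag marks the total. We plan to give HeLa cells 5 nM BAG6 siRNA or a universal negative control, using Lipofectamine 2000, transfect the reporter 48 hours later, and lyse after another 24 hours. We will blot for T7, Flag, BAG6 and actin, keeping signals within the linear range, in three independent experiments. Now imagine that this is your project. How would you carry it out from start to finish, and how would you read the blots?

Your tags separate the relevant pools well: signal peptidase removes T7 on entry into the ER, so a full-length T7 band reports uncleaved precursor. I would first ask whether that band has really missed the ER, since it could have entered without being cleaved. That is unlikely to dominate with a functional signal sequence, and you can check it once with Endo H, which should shift the ER-resident Flag band but leave mislocalised precursor unchanged.

The siRNA could also silence an unintended gene, which a universal control would not reveal. To mislead you, though, that would have to raise the precursor selectively over total reporter. At 5 nM this is less likely than an effect of losing BAG6, which binds exposed hydrophobic segments and promotes their degradation. A second siRNA or resistant rescue is sensible confirmation, but I would not redesign the experiment around this risk.

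Finally, more precursor could reflect greater production instead of slower clearance. Normalising to Flag handles most variation in expression, and a short cycloheximide chase tests clearance directly.

I would run your schedule as planned, seeding cells so they remain subconfluent at reporter transfection and using one DNA mix with a modest plasmid dose. Include untransfected cells and a well given 10 µM MG132 for the last four hours to identify the unstable precursor. Lyse in SDS buffer to retain aggregated protein, confirm strong BAG6 depletion against actin, and compare full-length T7/Flag with the matched control in each experiment. I expect T7 to rise while total Flag changes little, supporting a need for BAG6 in efficient clearance, which slower loss in the chase would confirm. If both rise proportionally, suspect expression. If T7 stays unchanged despite good knockdown and rises with MG132, either residual BAG6 suffices or another pathway clears it.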